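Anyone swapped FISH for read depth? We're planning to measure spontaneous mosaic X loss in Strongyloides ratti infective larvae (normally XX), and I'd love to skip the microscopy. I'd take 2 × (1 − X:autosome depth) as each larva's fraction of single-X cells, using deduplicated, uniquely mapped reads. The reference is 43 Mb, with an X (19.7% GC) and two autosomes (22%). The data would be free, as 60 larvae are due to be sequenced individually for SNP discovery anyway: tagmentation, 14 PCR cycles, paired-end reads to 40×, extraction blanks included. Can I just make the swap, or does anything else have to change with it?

At 40× over 43 Mb, you would have roughly six million read pairs per larva, assuming 150-base reads. Counting error on a chromosome-wide depth ratio is then around 0.1 percent. Loss of one X in 2 percent of cells lowers that ratio by 1 percent, so read number is ample, even after substantial deduplication.

What else could move the ratio that much? The X is 2.3 points poorer in GC than the autosomes, in a genome so AT-rich that recovery through tagmentation and 14 PCR cycles can fall steeply with GC content. Labs have had mixed results on whether so small a gap lowers X depth. If coverage fell just 2 percent per point, the X would be nearly 5 percent short, and your formula would report about 9 percent single-X cells in an entirely XX larva. The true slope is unknown, but even a mild one could swamp spontaneous loss.

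Do the existing safeguards help? Deduplication removes extra copies without restoring fragments that were never recovered. Unique mapping limits repeat artefacts, and blanks reveal contamination, but neither addresses composition. Sixty larvae will not average away a shared bias, and differences in bias between libraries would resemble differences in mosaicism. Going PCR-free is hardly practical with the tens of picograms in one larva.

Fortunately, the GC difference is small enough that X and autosomal windows should overlap widely in composition. You can therefore keep the libraries and change the calculation. Within each larva, compare depth between uniquely mappable, fragment-sized windows of matched GC content, then combine those ratios before applying your formula.

Test that correction on held-out autosomal regions chosen to resemble the X in composition, which should show zero loss. If their apparent loss and its scatter across larvae are well below the smallest fraction you care about, make the swap with the corrected estimator, treating that scatter as a lower bound on your error. If they are comparable to it, keep FISH for this measurement.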